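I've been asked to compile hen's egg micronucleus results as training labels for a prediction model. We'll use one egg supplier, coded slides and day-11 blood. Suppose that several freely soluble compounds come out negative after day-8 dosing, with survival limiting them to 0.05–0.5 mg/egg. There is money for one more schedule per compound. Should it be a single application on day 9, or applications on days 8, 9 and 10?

These labels would rest on dose ranges cut short by death. If a test subject succumbs to less than it takes to move the readout, active and inactive substances look alike. Some of my negatives could therefore be genotoxins, and the model might learn that highly embryotoxic structures leave chromosomes alone. The second run needs to reach doses that can separate the two.

On paper, either option might do that, and I can't choose by reasoning alone. What is known is that repeated dosing can raise the cumulative amount, yet has no demonstrated detection advantage and can miss a compound that one dose picks up. A lone day-9 application can allow about double to ten times the day-8 dose, and it turns benzo[a]pyrene from negative to clearly positive. The record for both is short, and the extra tolerance has no accepted explanation.

So I'll take the single day-9 dose for every day-8 negative that is strongly toxic below 1 mg/egg, and withhold its label until then. I mustn't copy over the old dilutions. Each compound gets fresh range-finding to more than ten times its previous limit, then at least three doses up to the new one, alongside solvent and positive controls. I'll set up to 18 eggs at toxic doses and keep the bleed on day 11.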